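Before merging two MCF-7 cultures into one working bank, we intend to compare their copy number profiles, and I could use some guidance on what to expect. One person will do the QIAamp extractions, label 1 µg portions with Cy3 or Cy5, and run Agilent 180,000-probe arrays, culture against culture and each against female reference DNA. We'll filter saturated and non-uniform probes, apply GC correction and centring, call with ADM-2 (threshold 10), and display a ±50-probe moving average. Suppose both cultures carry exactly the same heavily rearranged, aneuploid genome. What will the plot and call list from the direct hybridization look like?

Two-colour array CGH measures the relative amount of each sequence in two DNA samples competing for the same probes. A region present at six copies in both cultures gives the same 1:1 ratio as one present at two copies in both, so shared gains and losses cancel however abnormal the genome is. Balanced rearrangements produce no signal in any case.

The extremes of the MCF-7 genome could behave less neatly, because highly amplified sequences can saturate probes and homozygous deletions leave only noisy background. Your saturation filter deals with the former, and the latter mostly adds local scatter. GC correction and centring reduce waves and overall dye imbalance, while averaging about 100 probes cuts random noise roughly tenfold. An ADM-2 threshold of 10 is also stringent enough that ordinary residual noise should rarely be called.

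The direct hybridization should therefore give an essentially flat line at a log2 ratio of zero across all chromosomes, with individual probes scattered around it and only slight ripples in the moving average. The call list should be empty, or contain at most an occasional marginal technical call.

The aneuploidy will appear on the two arrays against female reference DNA, which should show matching, extensive gains and losses, including the characteristic 17q23 and 20q13 amplifications. Together with the flat direct comparison, that would support merging the cultures on copy number grounds.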